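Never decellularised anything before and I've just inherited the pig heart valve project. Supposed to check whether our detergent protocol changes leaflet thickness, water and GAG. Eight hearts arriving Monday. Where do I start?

Start with a paired design, keeping one leaflet from each valve fresh, putting one through the detergent protocol, and giving the third the same steps without detergent. That separates detergent effects from soaking, with eight hearts as your replicates.

1. Before Monday, get the exact protocol and confirm whether it uses aortic or pulmonary valves. Practise on a butcher's heart, and find papain, DMMB dye, chondroitin sulphate standard and a DNA assay.
2. Keep the hearts on ice and dissect on arrival. Open the root between two leaflets, cut each out along its attachment and rinse in cold PBS. Rotate which leaflet goes into each group, since the three differ.
3. Photograph each and measure thickness three times in the belly with a low-force gauge. Ordinary callipers squash the tissue.
4. Sample the fresh leaflets immediately, as in step 5. Process the others in separate tubes with identical volumes and agitation, then remeasure thickness.
5. Fix a central strip in formalin. Blot the remainder consistently, weigh, freeze-dry to constant weight (24 to 48 hours) and reweigh. Water content is weight lost divided by wet weight. A 60 °C oven also works.
6. Digest about 5 mg dry tissue overnight at 60 °C in 1 mL of 125 µg/mL papain, buffered to pH 6.5 with 5 mM each of cysteine and EDTA. Measure GAG with DMMB at 525 nm, trying several dilutions.
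7. Measure DNA in the same digest. The usual decellularisation targets include under 50 ng per mg dry weight and no nuclei on H&E.

The main trap is leftover SDS, if your protocol uses it, because it interferes with DMMB. Wash thoroughly, assay the final wash and cross-check with Alcian blue sections. Compare groups within each heart, reporting GAG per dry weight.

If the protocol needs intact roots, take one fresh leaflet from each and treat the rest whole. Avoid freezing hearts to buy time, since that can alter the matrix.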